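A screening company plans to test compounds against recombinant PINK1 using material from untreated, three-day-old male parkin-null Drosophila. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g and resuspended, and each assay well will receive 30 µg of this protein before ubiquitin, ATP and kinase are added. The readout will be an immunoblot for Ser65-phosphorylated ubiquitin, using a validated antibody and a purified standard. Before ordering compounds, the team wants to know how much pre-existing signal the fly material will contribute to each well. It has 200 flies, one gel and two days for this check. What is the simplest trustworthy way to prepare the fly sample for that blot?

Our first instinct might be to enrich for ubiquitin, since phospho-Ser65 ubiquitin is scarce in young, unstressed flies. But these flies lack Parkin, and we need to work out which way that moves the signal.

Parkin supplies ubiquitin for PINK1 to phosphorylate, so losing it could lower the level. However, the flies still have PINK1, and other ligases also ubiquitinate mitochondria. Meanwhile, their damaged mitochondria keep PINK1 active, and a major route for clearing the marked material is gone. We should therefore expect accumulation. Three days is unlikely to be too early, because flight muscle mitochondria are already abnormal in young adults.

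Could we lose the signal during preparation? The inhibitors should limit enzymatic loss, but physical loss is possible. Swollen mitochondria might leave with the clearing pellet, and fragments might stay in the final supernatant. Accumulation in the fly therefore doesn't guarantee a strong signal in our fraction.

Does that matter for what we were asked? We want to know what enters a well, and the wells receive only the resuspended 10,000 × g pellet. Whatever the spins remove cannot contribute background, so we have no need to track it down. Lysing whole flies or capturing ubiquitin on beads would give us a number for a different sample.

So we should follow the screening preparation unchanged, assay its protein and denature 30 µg in SDS sample buffer for each lane. Making three separate preparations from the 200 flies will show the batch variation, and graded amounts of purified standard on the same gel will give us a scale and a detection limit. We can probe overnight and quantify the full lanes on day two.

We can be confident in this choice however the lanes look. If they are faint or empty while the standard shows clearly, the fly material brings little pre-existing signal to each well.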